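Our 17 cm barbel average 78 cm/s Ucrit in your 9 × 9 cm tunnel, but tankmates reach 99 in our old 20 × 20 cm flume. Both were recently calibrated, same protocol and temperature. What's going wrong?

Most likely the small tunnel is cramping them. They probably fill about 8% of its cross section, which can depress Ucrit despite the usual 10% rule. In order, I'd consider these causes:

1. They lack room to swim freely, even if their tails clear the walls, so they quit early. The fix is a wider section, ideally near 2% blockage like your flume (under 5% as a precaution) and four or more body lengths long.
2. Barbel may be bracing on the big flume's floor or sheltering in slow corners, inflating that result. Fit a smooth floor and even out the flow.
3. Their bodies speed up the water in the small tunnel. A solid blocking correction captures only part of this, recovering a few cm/s.

Film a few fish in both rigs. Repeated surging and retreating in the small tunnel points to confinement, while holding position without tail beats points to bracing. If they swim properly in the flume, use that, and don't pool the rigs.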